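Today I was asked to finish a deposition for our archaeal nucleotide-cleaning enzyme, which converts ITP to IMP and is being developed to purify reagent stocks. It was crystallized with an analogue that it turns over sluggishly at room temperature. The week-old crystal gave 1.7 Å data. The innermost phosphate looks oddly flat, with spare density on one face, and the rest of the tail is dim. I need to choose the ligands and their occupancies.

A rushed deposition could show five-coordinate phosphorus where there are really two overlapping tetrahedra. Even checking against an IMP soak might not save me. Added IMP could swing its phosphate into a comfortable position, while IMP created in the lattice could still point its new oxygen along the line of attack. Losing the metal and the cleaved tail need not dislodge it.

So above all I need these same co-crystals, only older. I'll set up matching drops, never feed them more analogue, and assay some for a first-order rate constant k. I'll harvest around 3/k and at later times, as the lattice may react more slowly. My proof of completion will be an omit map with solid monophosphate and no tail, backed by phosphorus anomalous differences if I can measure them.

After building that pose from scratch in a few crystals, I'll pair it with substrate, keeping normal geometry and occupancies summing to one. The tail sets the substrate share.

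I'm extrapolating from one dUTPase, and our product may relax or escape. An IMP soak alongside will show whether the poses differ.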